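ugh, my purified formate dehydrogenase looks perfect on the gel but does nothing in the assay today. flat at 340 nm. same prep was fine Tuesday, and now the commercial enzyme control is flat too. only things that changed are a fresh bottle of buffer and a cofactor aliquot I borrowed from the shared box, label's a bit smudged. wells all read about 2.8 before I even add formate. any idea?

I'd bet that borrowed aliquot is NADH (or NADPH) instead of NAD+. About 0.45 mM NADH gives 2.8 over a 1 cm path, so you'd have a nearly saturated reader and nothing for either enzyme to reduce. Your prep is probably fine.

Read water, buffer alone and buffer plus cofactor at 340 nm, and see where the absorbance appears:

1. If it jumps with the cofactor, the aliquot is the culprit. Make fresh NAD+ from labelled powder and use your usual concentration, typically 1 to 2 mM. It should barely absorb at 340 nm.
2. If buffer alone is high, it has a wrong ingredient or a precipitate. Use Tuesday's bottle or remake it, and check the pH.
3. If even water is high, check the wavelength setting and that the plate has a clear bottom that transmits at 340 nm.

Then run the commercial enzyme first to spare your prep. You should see a low starting value and a steady rise after adding formate. If the baseline is low but the trace stays flat, remake the buffer and formate too.

Freeze your own single-use NAD+ aliquots, and flag that smudged tube before someone else borrows it.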